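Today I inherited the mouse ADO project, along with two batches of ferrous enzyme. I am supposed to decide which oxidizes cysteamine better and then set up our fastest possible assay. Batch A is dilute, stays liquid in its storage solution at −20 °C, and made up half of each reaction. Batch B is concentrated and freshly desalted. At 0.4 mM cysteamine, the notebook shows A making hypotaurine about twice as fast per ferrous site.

If I declared A the winner now, I might be crediting the protein for its solvent. Its storage solution is probably 50% glycerol, giving 25% in the assay, enough to roughly double this rate. Glycerol apparently encourages cysteamine to attach productively to ferrous iron by both sulfur and nitrogen.

I will look up that storage recipe, then run both batches at matched totals of 0, 40 and 55%, desalting A first. For 1 mL, I need 0, 500 or 688 µL of 80% glycerol, with final concentrations of 20 mM HEPES at pH 8 and 50 mM NaCl. I will equilibrate with air at 25 °C, add enzyme, start with fresh cysteamine and keep gently aerating. Every condition needs a no-enzyme control and its own hypotaurine standards.

I expect 55% to beat plain buffer by around sevenfold, although support for that is narrow, so my initial rates will decide. I must not protect the dilute batch with BSA or substitute sucrose or PEG-200, since all three inhibit.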